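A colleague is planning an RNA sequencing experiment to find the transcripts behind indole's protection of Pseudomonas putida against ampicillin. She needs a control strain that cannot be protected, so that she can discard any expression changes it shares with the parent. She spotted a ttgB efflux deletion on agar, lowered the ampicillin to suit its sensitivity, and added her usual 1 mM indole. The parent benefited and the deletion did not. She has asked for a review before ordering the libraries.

Labelling this strain unprotectable could make her discard the very transcripts she wants. A mutation can move the indole concentration at which protection appears, so the deletion may retain the response and benefit at a dose she has not tried. Lowering the ampicillin does not address that. Before sequencing, she should do the following.

1. Confirm that each strain's ampicillin dose gives strong, comparable inhibition without indole.

2. Plate both strains at 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without ampicillin. This is the essential addition. If the deletion gains nothing, include 0.05 mM, 2 mM if tolerated, and nearby ampicillin doses.

3. Box each indole level separately, since the vapour protects too. Read everything at one time, such as 24 hours, since cells can use up small doses.

4. Count dilution spots. At each indole level, divide the viable count with ampicillin by the count without it and take log10. Subtract the corresponding value at zero indole to obtain protection. Enter blank spots as detection limits, and mark levels where indole itself harms growth.

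5. Regrow stray survivors free of both compounds and retest them, because stable resistance can imitate protection.

6. Compare the full curves. A displaced peak suggests that ttgB affects the effective dose, and a smaller peak suggests that it contributes.

Repeatable protection at any level means that ttgB is not strictly required, and her filtering scheme needs rethinking. Only a curve that stays flat at all tolerated levels, with protection restored by complementation, supports her choice of control within that range.

Efflux mutants can need less indole than their parent, but the evidence is qualitative and mostly from P. aeruginosa with ampicillin. Her own plates must settle the matter, so the library order should wait.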